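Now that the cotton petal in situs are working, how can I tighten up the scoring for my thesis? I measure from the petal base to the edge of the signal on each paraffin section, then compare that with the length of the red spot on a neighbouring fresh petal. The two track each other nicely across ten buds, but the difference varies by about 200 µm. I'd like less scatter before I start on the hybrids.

I'd try measuring spot and signal on the same section. That removes differences between neighbouring petals and processing shrinkage, either of which could account for 200 µm. Petal anthocyanin can survive embedding and only wash out during dewaxing and later steps. Cotton may differ, so check an unstained section still in wax for a crisp red edge that matches fresh tissue.

If it's there, omit eosin, photograph every section before dewaxing and again after development, and align the pairs on veins or distinctive cells. If it's absent or smeared, use a fresh photograph of the very petal you embed, and express both measurements as a fraction of its length.

For the next set:

1. Photograph each petal fresh, gently flattened beside a scale. If it is too long to section whole, cut it squarely beyond the spot first and use that edge as your reference.

2. Define the base by something visible in both views, such as the junction with the staminal column. A torn edge makes an unreliable zero.

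3. Fix and process petals flat between biopsy pads, then cut longitudinally. Average three sections through the middle of the spot and measure the same line on the fresh photograph, since off-centre sections cross a curved boundary at a different height.

4. Trace along the epidermis with Fiji's segmented line tool, because a straight line underestimates curved tissue.

5. Use one rule for both edges, such as the point where intensity falls halfway from plateau to background. The green channel works well for red pigment. Keep colour development and camera settings constant, and stop before the signal saturates.

6. Code the images, score them blind, and record petal length as your measure of stage.

Before cutting more, rescore your ten buds twice on different days. If your repeats disagree, work on the edge rule and base landmark. If sections from one petal disagree, look at orientation. Also measure all five fresh spots in a few buds, and plot your existing differences against bud size, since transcript can precede pigment.

If the scatter survives all that, it may well be biological, and I'd go ahead provided the hybrid differences you expect are comfortably larger. Report the mean difference and its standard deviation with buds as replicates, and include both parents in each hybrid run.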